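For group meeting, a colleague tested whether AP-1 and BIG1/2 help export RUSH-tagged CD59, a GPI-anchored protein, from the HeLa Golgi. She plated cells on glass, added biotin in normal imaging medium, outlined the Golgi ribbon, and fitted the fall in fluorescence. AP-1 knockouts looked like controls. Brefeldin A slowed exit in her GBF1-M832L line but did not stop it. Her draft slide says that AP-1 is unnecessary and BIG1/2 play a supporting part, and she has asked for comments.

Every dish had intact microtubules. Under that condition, cells lacking AP-1 or BIG1/2 activity can unload the Golgi through apparently unsorted tubules. Her fits count this as successful export, so neither conclusion follows yet.

The decisive addition is a matched set of dishes in 10 µM nocodazole, applied four hours before biotin and never removed. With this kind of cargo, expect controls to slow slightly, AP-1 loss to roughly double the exit time, and BIG1/2 inhibition to stop exit almost entirely. She should first confirm that stacks scatter and controls export.

Her GBF1-M832L line is the right choice because it prevents Golgi collapse. She should give 10 µM brefeldin A with biotin or five minutes afterward, with cycloheximide present. Washing out brefeldin A at 60 minutes in another dish will test reversibility. BIG1/2 knockdown provides corroboration, though it should delay exit rather than abolish it.

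The ribbon outline must give way to a Golgi-marker mask covering all stacks throughout two-hour movies. After checking that slow arrival is not responsible for any lag, she can fit F(t) = A·exp(−t/τ) + C from the peak, or the post-washout peak. Traces that never fall should be reported as fraction retained. Across independent experiments, a τ(perturbed)/τ(control) that is greater with nocodazole than without suggests a bypass.

Her existing movies deserve a search for excess tubules. She should then release VSVG alongside CD59 with microtubules intact and look for tubules containing both. Mixing has been examined in few cells, so her own counts matter. High-resolution imaging with Rab11 will help distinguish cargo in the trans-Golgi network from cargo in attached recycling endosomes.

A defect in the new dishes would establish a role in microtubule-independent export. Because nocodazole is nonphysiological, the revised slide should not assign either factor a percentage of normal traffic.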